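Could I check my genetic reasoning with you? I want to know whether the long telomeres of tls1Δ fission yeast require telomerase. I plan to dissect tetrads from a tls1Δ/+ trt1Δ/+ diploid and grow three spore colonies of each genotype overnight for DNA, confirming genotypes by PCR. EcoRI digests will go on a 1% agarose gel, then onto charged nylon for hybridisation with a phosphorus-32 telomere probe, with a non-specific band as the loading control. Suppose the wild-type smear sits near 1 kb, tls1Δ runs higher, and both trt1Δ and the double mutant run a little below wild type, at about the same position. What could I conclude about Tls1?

Let's start with the clock, because cells without telomerase eventually lose their telomeres and give rise to rearranged survivors. Our 1 kb fragment contains roughly 300 bp of repeats. Going from a spore to a colony and then an overnight culture takes roughly 25 to 30 divisions. At a few base pairs lost per division, we expect about 100 bp of shortening. That fits a smear a little below wild type, so we are unlikely to be comparing survivors or two strains that have both run out of repeats.

Could we instead be looking too early for tls1Δ to have acted? The single mutant answers that. All our spores inherit telomeres from the same diploid and grow for similar numbers of divisions, and tls1Δ has already become visibly longer. If that extra length came from recombination or slower erosion independently of telomerase, we would expect the double mutant to sit above trt1Δ by a comparable amount. It doesn't. A difference of a few tens of base pairs could hide within the smears, but one as large as the single mutant's visible shift would not.

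We can therefore conclude that the elongation in tls1Δ requires telomerase, with trt1Δ epistatic to tls1Δ for telomere length. Tls1 normally restrains telomerase-dependent lengthening, although this experiment doesn't tell us whether it acts directly on telomerase or through other telomere regulators.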